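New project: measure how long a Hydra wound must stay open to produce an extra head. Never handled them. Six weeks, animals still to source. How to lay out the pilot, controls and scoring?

I'd hold wounds open with fine nylon fishing line through the mid body column, then remove it at set times. Existing organizers inhibit new heads, so remove the head and foot just before threading.

Request Hydra vulgaris from a lab today, ideally a few hundred of the Basel strain, or else 105. Avoid AEP and its transgenic derivatives, which may form no extra heads in this assay, leaving you nothing to time. A commercial supplier is a backup, but check that its stock responds. Spend two weeks expanding them and practicing. Keep them in Hydra medium at 18 to 20 °C, feed rinsed, freshly hatched brine shrimp three or four times weekly, and change the medium several hours later.

In week three, compare immediate removal with 12 and 24 hours, using about 15 budless animals each, starved for 24 to 48 hours and housed individually. Include amputation alone and threading of intact animals, with Basel at 12 hours as your positive control. If nothing forms, confirm the strain and try thicker line.

Use weeks four and five for two independent runs at 0, 4, 8, 12 and 24 hours, aiming for 30 animals per duration overall. Thread spares because some escape, and check how soon holes close after removal, since threading time only approximates open time. Keep week six for repeats.

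Photograph daily for seven days and score blind. Count ectopic tentacles on day four to capture partial responses. Count an extra head only if it has a hypostome and at least two tentacles and stays attached, as buds detach. Report the fraction at each duration, listing transient bumps, feet, escapes and deaths separately.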